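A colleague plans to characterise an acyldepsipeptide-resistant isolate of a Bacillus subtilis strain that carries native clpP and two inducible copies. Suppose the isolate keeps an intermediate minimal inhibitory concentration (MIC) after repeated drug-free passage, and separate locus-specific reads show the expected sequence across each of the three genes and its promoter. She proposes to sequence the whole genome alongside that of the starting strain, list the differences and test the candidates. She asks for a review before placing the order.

The plan is sound, and the order should go in.

The usual objection to such a proposal is that the isolate is probably still a clpP mutant. In engineered B. subtilis with two extra copies, acyldepsipeptide resistance appears at about the single-copy frequency, with one copy mutated per clone. Changes in the drug-induced native gene give high resistance, and changes in an added gene give intermediate resistance. An intermediate MIC alone, or a clean read of only the native gene, would therefore be poor grounds for searching elsewhere.

Here, each gene and each promoter has its own intact read. That excludes mutations in the known target, and persistence through drug-free passage indicates a heritable change. Looking across the genome is the proper next move.

She should proceed as follows.

1. Freeze a stock of the purified isolate and extract DNA from a culture of that same stock.
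2. Extract DNA from the immediate three-copy ancestor, so that differences already present in the laboratory strain can be discarded.
3. Sequence both and align the reads to a reference that includes the two engineered insertions.
4. Call substitutions, small insertions and deletions, and examine coverage and junctions for larger changes.
5. Keep the variants unique to the resistant isolate and confirm them by targeted sequencing.
6. Introduce each candidate into the ancestor, and restore the original allele in the isolate. Measure MICs side by side under the same induction conditions.

A variant that confers resistance when introduced and removes it when repaired is the cause. Its gene's function will then guide experiments on whether it affects another target, drug access or the regulation of ClpP. Approve the genome sequencing as proposed.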